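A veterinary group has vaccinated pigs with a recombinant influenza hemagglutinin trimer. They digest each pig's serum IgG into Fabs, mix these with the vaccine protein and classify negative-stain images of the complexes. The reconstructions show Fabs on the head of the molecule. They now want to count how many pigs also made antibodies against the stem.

An epitope appears only when enough intact particles carry its Fab to form a class. Visibility thus depends on the probe as well as the serum. A related hemagglutinin that retains the stem but loses dominant head binders may expose overlooked responses. Therefore, map each pig separately on the vaccine protein and on a stable, cross-reactive relative it never encountered. If these yield epitope sets M and H, its minimum repertoire is M ∪ H. Count stem responders from that union. This reasoning extends limited HIV Env evidence, so check negatives by stem-antibody competition.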